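A factor that counts only under pressure looks dispensable when the pressure is absent. Thus a peptide that releases sodium channels from their tether leaves resting sensory neurons unaffected, yet reduces conductance after sensitization. Sensitized cells probably send additional channels to the surface and rely on the tether to keep them there.

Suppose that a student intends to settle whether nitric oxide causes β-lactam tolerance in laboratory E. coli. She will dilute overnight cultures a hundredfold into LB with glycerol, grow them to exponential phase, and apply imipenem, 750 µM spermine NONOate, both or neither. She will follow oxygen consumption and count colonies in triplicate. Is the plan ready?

Her broad question is being put to cells in one comfortable state, where losing a function may cost little. Nitric oxide interferes with respiration as the peptide does with tethering, and broth-fed cells, like resting neurons, can cope. They apparently retain enough proton motive force for killing to continue, even with oxygen consumption reduced. She could reject a real effect.

The neurons need a stimulus added, whereas the bacteria need nutrients withheld. Their protection varies sharply with medium, so the plan needs matching cultures grown and treated in minimal salts with 0.4% glucose, at the same dose. It also needs an uncoupler, about 50 µM CCCP, to show that protection is detectable. Finally, she should measure membrane potential with 1 µM DiSC3(5) after 15 minutes, comparing the shifts between media before accepting a negative.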